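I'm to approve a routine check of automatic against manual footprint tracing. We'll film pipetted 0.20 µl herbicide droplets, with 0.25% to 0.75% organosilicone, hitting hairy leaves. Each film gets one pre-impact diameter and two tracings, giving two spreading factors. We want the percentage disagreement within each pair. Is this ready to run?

These scores have a divisor that treatment can alter, which usually makes me uneasy, since a growing reference imitates a shrinking response. Pipetted droplets can hold more bubbles at higher surfactant levels, inflating their imaged diameter and lowering the spreading factor even as coverage rises. Ranking formulations would call for wetted area at equal liquid volume.

To distort a comparison, though, the divisor must differ between the things compared. Both members of my pair use the same diameter from the same droplet. If air lowers one score by 9%, it lowers the other by 9%, and their percentage disagreement is untouched.

I'll approve the plan as written, with ordinary spreading factors compared film by film.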